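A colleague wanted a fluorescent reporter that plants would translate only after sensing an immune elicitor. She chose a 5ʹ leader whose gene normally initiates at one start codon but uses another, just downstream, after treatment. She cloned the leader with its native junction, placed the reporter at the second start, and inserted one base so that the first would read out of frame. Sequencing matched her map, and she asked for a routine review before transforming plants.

The construct is likely to glow at rest. The inserted base diverts ribosomes that initiate at the first start, but any that scan past it can still make reporter.

She should make two further changes together. One is to put a strong plant Kozak context, adenine-rich with a purine at −3, immediately before the first start. The other is to add about 15 nucleotides between the starts, such as five histidine codons. Either change alone can leave a leak. Strengthening the first start may seem likely to lock the reporter off, but elicited bypass can survive both this and the loss of the native coding region.

She should retain the whole leader and her extra base, checking that the intervening length is not divisible by three. The junction must contain no new start, and the decoy frame must not stop before the reporter begins.

This advice rests on one leader, so she should compare the combined design with her original and each single change under mock and elicitor treatment, checking background by immunoblot as well as microscopy.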